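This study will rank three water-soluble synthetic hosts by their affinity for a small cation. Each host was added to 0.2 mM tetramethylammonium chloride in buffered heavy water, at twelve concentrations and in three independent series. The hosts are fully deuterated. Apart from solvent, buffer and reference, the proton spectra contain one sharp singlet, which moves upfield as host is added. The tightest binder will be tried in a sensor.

Rationale. Rankings from NMR titrations can depend on the signal chosen when a molecule has several distinct protons that yield different apparent dissociation constants (Kd). Such data call for comparing protons and, where justified, fitting a shared constant. Here, all twelve protons of the cation are equivalent, and that same signal reports on every host. There is no choice of probe to make, so the ordinary single-curve analysis applies.

1. We will reference every spectrum to the internal standard and check that pH and salt conditions stayed comparable, since drift can imitate binding. The sharp, moving peak is consistent with fast exchange.

2. We will fit each series to δ = δ₀ + Δδmax·f, with the free shift δ₀, the limiting change Δδmax and Kd as parameters. The bound fraction is f = [S − √(S² − 4PL)]/(2P), where P is total cation, L is total host and S = P + L + Kd. This expression remains valid when Kd approaches the cation concentration.

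3. We will inspect each curve for saturation. A straight line determines only Δδmax/Kd, so any such host will be measured at higher concentrations or left unranked.

4. We will examine residuals for departures from 1:1 binding. Several hundred refits, each with new starting values and one random point removed, will expose unstable solutions.

5. We will calculate each host's mean log Kd and confidence interval from its independent series. The spread of the stability refits would understate the uncertainty.

6. We will order the hosts from lowest to highest Kd. A pair will be called unresolved if the interval for its log Kd difference includes zero.

The report will give one constant and interval per host, together with the fitted curves, and the sensor candidate will be chosen from that table.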